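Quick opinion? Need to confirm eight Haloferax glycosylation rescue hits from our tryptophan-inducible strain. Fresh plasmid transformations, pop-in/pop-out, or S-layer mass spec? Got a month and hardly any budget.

I'd do fresh transformations, and include a strain where the pathway runs from its native promoters and the gene you're complementing is deleted. Retesting in the inducible strain removes chromosomal suppressors, but still passes hits that depend on it, through either leaky expression or reduced pathway flux.

In week one, recover and sequence the eight plasmids, and passage them through dam-negative E. coli unless your host lacks mrr. Transform both backgrounds, with empty vector and the wild-type gene as controls. Assuming H. volcanii with pyrE2 selection, allow five to seven days on Hv-Ca at 45 °C. Use Hv-Ca for the assays too, since Hv-YPC contains enough tryptophan to induce the promoter.

In week three, test three colonies each, comparing no tryptophan with your screening concentration in the inducible strain. Many agl mutants grow well, so score glycosylation too. S-layer glycoprotein mobility on a 6 to 7.5% gel with Coomassie and PAS staining is cheap, as is motility on 0.3% agar for three to five days. Check early that these distinguish your controls. That leaves week four for repeats.

If you don't have the deletion strain, request it or start that single pop-in/pop-out today. If the gene is essential, you'll need to delete it with each rescue plasmid present, using a marker other than pyrE2, so take only your best two or three. Should time run out, report the hits as confirmed in the inducible background only.

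Pop-in/pop-out of the hits themselves is better when you need single-copy evidence, but eight would consume the month with no room for failure. Save mass spec for the best one or two, when you need to know which glycan is attached. Freeze cell pellets now so that they're ready when there's money.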